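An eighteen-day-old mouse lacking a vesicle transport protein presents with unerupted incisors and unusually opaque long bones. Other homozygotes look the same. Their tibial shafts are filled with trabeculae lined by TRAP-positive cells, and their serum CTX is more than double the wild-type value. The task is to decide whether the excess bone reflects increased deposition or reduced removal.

Assay the osteoclasts directly, taking precursors from mutant and littermate spleens because bone has replaced the mutant marrow. High CTX can accompany almost complete resorptive failure, probably because osteoclasts are so numerous. Dividing by TRAcP 5b is unreliable, as faulty transport may lower its secretion too. Culture splenocytes on bone slices with M-CSF and RANKL, then divide each mouse's resorbed area by its osteoclast count. When osteoclasts form but the mutant/wild-type confidence interval lies below a margin chosen in advance from wild-type variability, diagnose defective resorption despite the serum result.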